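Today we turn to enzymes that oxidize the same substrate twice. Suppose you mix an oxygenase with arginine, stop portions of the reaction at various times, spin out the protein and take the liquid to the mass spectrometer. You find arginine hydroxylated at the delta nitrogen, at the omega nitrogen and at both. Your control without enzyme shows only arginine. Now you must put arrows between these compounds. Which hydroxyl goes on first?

Most of you would draw two parallel routes, because you assume that molecules in the tube only gain oxygen. But dihydroxyarginine can go back to monohydroxyarginine with no enzyme present. Imagine that the enzyme always works delta first, then omega. Take away the delta hydroxyl, and you have the omega isomer, looking just like an intermediate. Your clean control is no help, because it never had any dihydroxyarginine to lose.

So what do you do? Run every sample promptly, with the same wait after quenching. Tell the isomers apart by fragments you have checked against standards, since they may leave the column together.

Now comes the part I most want you to remember. Keep the vials, and run them again. Leave them at room temperature for some hours, then a day, then a week, with an internal standard to account for evaporation and instrument drift. The enzyme is gone. If something climbs while the dihydroxy compound drops, it has a source other than your enzyme.

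Is that source fast enough to matter? With calibrated responses, fit the falling concentration to D(t) = D₀exp(−kt). Divide the isomer gained by the D lost, and call that f. Breakdown accounts for around f·k·∫D dt, taken from the start of incubation to injection. If the fresh sample holds much more, look for another source, remembering that decay could run differently before the quench.

Then feed the enzyme each isomer, and study your earliest samples. A breakdown product should arrive after its parent. If everything points to delta first, draw arginine to delta to dihydroxy, and add a dashed arrow to omega marked as proposed nonenzymatic breakdown.

The evidence behind this picture is slim, and some enzymes, such as nitric oxide synthase, really do attack omega directly. If omega appears before any dihydroxy product, or that product is stable throughout assay and handling, breakdown is an unlikely explanation.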